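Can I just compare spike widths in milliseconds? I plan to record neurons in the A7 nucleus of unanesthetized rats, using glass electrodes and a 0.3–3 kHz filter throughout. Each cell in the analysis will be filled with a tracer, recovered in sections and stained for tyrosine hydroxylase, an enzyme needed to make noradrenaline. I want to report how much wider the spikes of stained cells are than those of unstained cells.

Yes. Width causes trouble when you use it to decide which cells are noradrenergic. In rat A7, putative noradrenergic spikes overlap ordinary ones in duration, so unlabeled candidates are flagged by how late the trough falls relative to the length of the first phase. Your cells will each be filled and stained, which settles group membership without any help from the waveform. Average each cell's spikes, measure duration between the same landmarks, and report the difference between groups in milliseconds with its confidence interval.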